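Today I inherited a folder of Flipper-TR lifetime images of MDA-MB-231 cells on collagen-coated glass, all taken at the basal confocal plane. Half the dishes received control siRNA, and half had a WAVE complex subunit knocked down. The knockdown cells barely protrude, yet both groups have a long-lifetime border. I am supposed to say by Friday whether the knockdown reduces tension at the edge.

I would expect that border in both groups. Attached membrane reads about 0.25 ns shorter than the free membrane curling up at the outline, so even motionless edges get a 1–2 µm rim without any help from actin. Comparing border peaks could hide the knockdown's effect.

I need the roughly linear decay that protrusion produces over about 10 µm. For Friday, I will compare slopes between 2 and 10 µm inward. Then I will image shape-matched, actin-arrested cells for each group and subtract their profiles, distance by distance, to isolate the actin-dependent part.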